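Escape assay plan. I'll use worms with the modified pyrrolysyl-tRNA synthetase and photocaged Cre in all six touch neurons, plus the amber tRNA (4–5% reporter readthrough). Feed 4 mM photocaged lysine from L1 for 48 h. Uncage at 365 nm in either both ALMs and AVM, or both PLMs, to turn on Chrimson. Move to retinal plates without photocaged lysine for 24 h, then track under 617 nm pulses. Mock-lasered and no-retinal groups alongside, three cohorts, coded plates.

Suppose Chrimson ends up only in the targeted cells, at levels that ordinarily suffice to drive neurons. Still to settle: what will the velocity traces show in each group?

The usual map of the touch response comes from worms with ordinary translation, in which ALM and AVM drive reversal and PLM drives forward movement. Applying it here requires that the neurons remain excitable, keep their connections to the command interneurons and are mature. The timing is suitable: about 72 hours from L1 gives young adults at usual culture temperatures, by which stage the late-born AVM has joined the circuit.

The main difference in these worms is the suppression machinery, which could extend native proteins at amber stops and impair the touch neurons. To change the prediction, it would have to largely disable their output. That is unlikely. Only a minority of worm genes end in UAG, a reporter readthrough of 4–5% suggests that most of their products still terminate normally, and the amino acid is withdrawn a day before testing. Chrimson also bypasses the mechanotransduction apparatus, and its expression shows that the targeted cells are still making protein after uncaging and recombination. Mild impairment could reduce the response but should not invert it.

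A second possibility is that the light itself provokes escape. Worms avoid ultraviolet and blue light, but respond very little to 617 nm at normal optogenetic intensities, and the uncaging exposure was a day earlier. The no-retinal group would reveal any such response.

With forward velocity plotted as positive, the ALM/AVM group on retinal should show a sharp drop to negative values within roughly a second of pulse onset, followed by recovery to forward movement, often after a turn. The PLM group on retinal should show a transient rise in forward velocity, usually a smaller change because many animals are already moving forward. Closely repeated pulses may produce habituation. Mock-lasered and no-retinal animals should stay near baseline, with spontaneous reversals but little or no change locked to the pulses.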